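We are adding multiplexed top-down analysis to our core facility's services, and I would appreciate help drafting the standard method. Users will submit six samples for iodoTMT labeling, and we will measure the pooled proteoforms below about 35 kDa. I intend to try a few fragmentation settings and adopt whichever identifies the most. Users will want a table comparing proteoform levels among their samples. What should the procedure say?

Rank the settings by proteoforms quantified in every channel. Ranking by identifications favors energies too low to drive reporters off intact proteins. Stepped HCD at 30/40/50% could win that contest while fully quantifying only a quarter of its cysteine-containing hits, with believable ratios masking the gaps.

1. Make the default two scans per precursor, using 25% CID for sequencing and 80% HCD for quantification. Expect somewhat fewer identifications but about double the usable rows.
2. Specify a 2 m/z window and stepped FAIMS voltages.
3. Pool reporter signals from all scans within 10 ppm of deconvolved mass and 30 seconds.
4. Deliver only cysteine-containing proteoforms having all six reporters.
5. Quote users identifications × cysteine fraction × 0.6, since about 40% of labeled hits will remain incomplete. Offer fractionation after pooling for more depth.

These values have not been established across instruments or sample types. Replace 0.6 with your own pilot figure, and assess compression using a known-ratio proteome mixed with an evenly labeled second one.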